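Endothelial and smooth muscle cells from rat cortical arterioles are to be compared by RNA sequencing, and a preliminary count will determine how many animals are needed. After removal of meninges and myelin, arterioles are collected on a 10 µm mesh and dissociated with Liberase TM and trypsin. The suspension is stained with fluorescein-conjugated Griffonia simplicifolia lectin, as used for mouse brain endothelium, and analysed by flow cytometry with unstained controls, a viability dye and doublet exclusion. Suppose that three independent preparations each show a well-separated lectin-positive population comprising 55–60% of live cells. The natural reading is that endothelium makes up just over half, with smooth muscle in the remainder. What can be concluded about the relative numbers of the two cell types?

Three preparations agreeing at 55–60% tells us the procedure is reproducible. The viability dye and doublet gate deal with sticky dead cells and most endothelial cells still attached to muscle, and the unstained control deals with autofluorescence. So I believe there's a real population binding the lectin. What I don't yet know is which cells are in it.

This lectin recognises sugars, chiefly terminal alpha-galactose for the usual isolectin. It works for mouse brain endothelium because those cells display the sugar and their neighbours mostly don't, and in tissue you also have vessel shape to guide you. Here we've changed species, and glycosylation varies between species and vascular beds. We've also taken the wall apart, so every cell is exposed to the stain and shape is gone. Rat smooth muscle might bind it, some endothelium might not, and perivascular macrophages and microglia are expected to bind it too.

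Doesn't the clean separation reassure us? It shows two levels of binding, but you'd get the same picture if muscle and endothelium were both bright and other cells were dim. An unstained tube can't distinguish those cases, and even blocking with galactose would only confirm that binding is to sugar. The percentage sounds plausible for a vessel with one muscle layer, but many mixtures would give it.

Then there's the remainder, which has no positive identification at all. A 10 µm mesh can catch capillary networks and venules as well as arterioles, so pericytes, fibroblasts and adherent glia could be in there. Digestion may also release and kill the two types unequally. That matters for a claim about the vessel wall, though less for animal numbers, where recoverable live cells are what we need. Mistaken identity would spoil both the animal estimate and the sequencing comparison.

So all we can conclude is that 55–60% of recovered live cells bind the lectin, and the ratio of endothelium to smooth muscle is still unknown. I'd sort both fractions from one preparation and stain them for ERG and smooth muscle myosin, intracellular markers that trypsin won't have stripped. Then I'd set the animal number from the absolute yield of whichever confirmed cell type is scarcer.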